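An effect that appears early can be erased by the time it is measured, because the system goes on changing.

In bacteria making the pigment pyomelanin, the precursor can peak as browning begins and then almost vanish, probably through oxidation. Someone who waits for a satisfyingly dark flask may find none, and assign the pigment to another pathway.

In brain tracing by MRI, manganese injected into mouse cortex can brighten distant targets within hours. These fade by the next day, probably as clearance outruns the dwindling supply, so one late scan understates real connections. Both methods lose information by waiting.

**Exercise**

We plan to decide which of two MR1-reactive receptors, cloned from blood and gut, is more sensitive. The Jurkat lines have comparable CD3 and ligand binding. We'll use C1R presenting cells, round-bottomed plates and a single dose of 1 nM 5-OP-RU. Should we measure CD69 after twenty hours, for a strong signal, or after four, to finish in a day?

**Solution**

The longer coculture corresponds to the dark flask and the next-day scan, and the information at risk is one receptor's lead. The route to losing it differs, because CD69 accumulates until the leader plateaus and the follower closes in. Aiming for peak signal would therefore be a mistake, and could yield a false tie.

Choose four hours. A dose that separates receptors then can leave them indistinguishable overnight, even when their early sensitivities differ about tenfold. Stop triplicate cocultures, vehicle wells and anti-CD3 controls together, and compare intensity and percentage positive. Four hours is a starting point based on limited evidence, so sample earlier before accepting a tie.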